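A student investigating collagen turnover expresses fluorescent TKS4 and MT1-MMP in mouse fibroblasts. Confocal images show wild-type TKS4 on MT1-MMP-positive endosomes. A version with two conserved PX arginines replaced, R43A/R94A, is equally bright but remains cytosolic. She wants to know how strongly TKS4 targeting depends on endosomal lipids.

**1. Do her images establish a lipid requirement?**

No. They show only that targeting needs an intact PX domain. The equivalent TKS5 mutant loses two functions: R42A removes detectable lipid binding while largely sparing recruitment, whereas R93A largely spares lipid binding but removes MT1-MMP association and recruitment.

**2. Which experiment matters most?**

She should test R43A and R94A individually for both lipid binding and MT1-MMP co-immunoprecipitation, using full-length TKS4 and its isolated PX domain. Only a mutant that loses lipid binding while keeping the association tests her question. She should then measure intensity in segmented endosomes at matched TKS4 and MT1-MMP expression. A slight reduction with R43A and a loss with R94A are expected, but homology cannot establish their biochemistry, and the evidence comes mainly from cancer cells.

**3. What would justify saying that both inputs contribute?**

Independent perturbations must agree with the mutants. She should image wild-type TKS4 during PI3P depletion with 6 µM SAR405 for 15 minutes. She should also test tailless MT1-MMP in fibroblasts lacking endogenous MT1-MMP, which could otherwise mask the tail requirement.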